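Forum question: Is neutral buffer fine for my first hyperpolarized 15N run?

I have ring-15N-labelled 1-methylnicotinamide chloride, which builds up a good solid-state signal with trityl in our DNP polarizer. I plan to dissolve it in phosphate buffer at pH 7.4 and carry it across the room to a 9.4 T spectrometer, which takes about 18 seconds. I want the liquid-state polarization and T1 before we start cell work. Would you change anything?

Best answer: Your buffer is fine, so go ahead as planned.

The compound that gives trouble on this kind of trip is plain ring-15N nicotinamide. Its exposed ring nitrogen relaxes within a few seconds at low field in neutral solution, possibly through proton exchange. D2O does not fix that, and the remedy is to carry it in ordinary water at pH 12–13. Your ring nitrogen, however, carries a methyl group. It has no site at which to gain and lose a proton, and the methylated compound survives neutral transfer. Strong base would only risk degrading it and leave you with a solution to neutralize.

Use the ordinary procedure:

1. Polarize until the solid-state signal levels off, and set up the spectrometer while you wait.
2. Dissolve in your pH 7.4 buffer, carry the sample over promptly, and record the actual transfer time.
3. Acquire a series of spectra with a calibrated small flip angle α and a fixed repetition time TR. Pulses of 10° every 3 s are a reasonable start.
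4. Fit the peak integrals to an exponential to obtain T1obs. Remove the loss caused by the pulses with 1/T1 = 1/T1obs + ln(cos α)/TR.
5. Record a fully relaxed thermal spectrum of the same sample. Divide the first hyperpolarized integral by the thermal integral, after correcting both for scan count, receiver gain and the sine of the flip angle.
6. Multiply that enhancement by the thermal 15N polarization, which is about 3.3 parts per million at 9.4 T and room temperature.

Report the result as polarization on arrival, together with the transfer time. Experience with low-field losses in this family of compounds is limited and varies between labs, so repeat the run with a somewhat longer carry to see how much your own route costs.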